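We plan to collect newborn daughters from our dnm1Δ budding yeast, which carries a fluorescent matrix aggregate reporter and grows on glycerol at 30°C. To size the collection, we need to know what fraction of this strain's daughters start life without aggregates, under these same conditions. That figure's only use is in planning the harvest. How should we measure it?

Most people would worry about cells that have lost mitochondrial DNA, but those cannot grow on glycerol.

A subtler concern is that you are scoring a final outcome in a knockout, where a backup mechanism can disguise what was lost. Released cytokines possibly do this in blood stem cell cultures, hiding the effect of drugs that lower interferon signalling. In dnm1Δ, unopposed fusion forms nets that concentrate aggregates and can mask the retention defect, which is why tests of fission use tubular dnm1Δ fzo1Δ.

That misleads only someone who infers what fission does. You want this strain's actual yield, and a daughter kept clean by a net is still clean.

So use dnm1Δ as it is. Image it in your glycerol medium, take stacks through roughly 200 buds as they separate, and divide your required number of clean daughters by the aggregate-free fraction.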